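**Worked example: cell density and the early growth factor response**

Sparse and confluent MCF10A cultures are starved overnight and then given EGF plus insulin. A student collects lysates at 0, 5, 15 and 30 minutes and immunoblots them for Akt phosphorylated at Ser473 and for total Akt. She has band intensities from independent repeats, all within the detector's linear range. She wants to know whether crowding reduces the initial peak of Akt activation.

These data arise when growth factor signaling brings Akt to the membrane, where it is phosphorylated within minutes. Lysis with phosphatase inhibitors preserves that state, and the antibody detects the modified protein.

Early time points become a problem when Akt activity is inferred from the movement of a FOXO1-based reporter. In these cells, with this stimulus, that movement is Akt-specific only after about an hour, probably because other kinases contribute at first. Here, however, the student measured phosphorylation of Akt itself. Nuclear export plays no part in the signal, so the early samples can be analyzed as usual.

Subtract local background from each band and divide phospho-Akt by total Akt. Normalize to a common reference sample if the lysates span several blots. Plot both time courses, then compare the peak increase over time zero between densities, treating each independent experiment as one replicate. A consistently smaller increase in confluent cultures supports the conclusion that crowding reduces early activating phosphorylation of Akt.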